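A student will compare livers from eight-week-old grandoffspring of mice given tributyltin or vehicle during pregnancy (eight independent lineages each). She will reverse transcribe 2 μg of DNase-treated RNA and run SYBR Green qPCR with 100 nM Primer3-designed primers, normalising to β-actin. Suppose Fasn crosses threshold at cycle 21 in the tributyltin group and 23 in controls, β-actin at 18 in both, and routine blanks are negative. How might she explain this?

With β-actin at cycle 18 in both groups, Fasn lies three cycles behind the reference in the tributyltin group and five behind in controls. That two-cycle difference corresponds to about four times as much Fasn mRNA if the product doubles each cycle.

You might wonder whether the assay could produce that gap. Primers at 100 nM are on the low side but workable for SYBR Green, and even 80% efficiency would leave a difference of about 3.2-fold. Primer dimers or residual genomic DNA are poor explanations for signals this early, given the negative blanks and DNase treatment. Equal β-actin values from equal RNA inputs also give no reason to suspect a shifting reference.

Feeding deserves a thought, because hepatic Fasn can change more than fourfold between fasting and refeeding and also varies over the day. To explain a difference across eight independent lineages per group, however, feeding or collection time would have to differ systematically between groups, and nothing you describe suggests that.

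The remaining question is how the exposure reached these animals. When the pregnant grandmothers were dosed, their fetuses already carried the germ cells that would produce the grandoffspring. Those cells could have been affected directly, so the result would not establish inheritance through an unexposed germ line. Meaningful carryover of tributyltin itself into the grandoffspring's adult livers is very unlikely.

She can reasonably explain the result as roughly fourfold higher hepatic Fasn expression following grandmaternal tributyltin exposure, consistent with a greater drive toward fatty acid synthesis. Tributyltin activates RXR and PPARγ, and a plausible hypothesis is that exposure altered germ cell programming, with lasting effects on lipogenic regulators such as SREBP-1c. The qPCR alone does not demonstrate that mechanism or a fatty liver. Liver triglyceride measurements would test for fat accumulation, and persistence in great-grandoffspring would support a strictly transgenerational effect.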